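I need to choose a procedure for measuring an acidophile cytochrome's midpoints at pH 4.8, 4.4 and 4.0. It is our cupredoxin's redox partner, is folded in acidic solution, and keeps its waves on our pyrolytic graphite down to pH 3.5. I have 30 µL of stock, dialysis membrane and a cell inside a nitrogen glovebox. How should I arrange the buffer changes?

Oxygen would be the obvious threat to my baselines, but the glovebox deals with that. I do pause over acidifying a protein that is pressed against a solid. Contact can apparently bend a fold that is sound in solution, which is probably why the cupredoxin loses its graphite signal permanently near pH 3.5.

That failure requires taking a protein below what it tolerates on the particular surface. If I had only the cytochrome's solution behaviour, I wouldn't know where I stood. But its waves persist on this very graphite at 3.5, and my lowest buffer is half a unit milder. The range is already established for the pairing I'll use.

An ordinary sequential series will do. I'll trap one film under the membrane, equilibrate it in each buffer in turn, and average the anodic and cathodic peak potentials for each wave.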